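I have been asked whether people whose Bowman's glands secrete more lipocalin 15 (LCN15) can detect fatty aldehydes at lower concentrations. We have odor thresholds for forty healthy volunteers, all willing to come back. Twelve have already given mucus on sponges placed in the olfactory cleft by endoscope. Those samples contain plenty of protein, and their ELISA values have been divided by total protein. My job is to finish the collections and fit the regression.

The regression needs a predictor that reflects gland secretion. Olfactory mucosa is patchy and deep, so even a perfectly placed sponge probably absorbs mostly respiratory mucus. I could end up regressing thresholds on how much olfactory mucus each sponge happened to touch. Saline pooled in the inverted cleft should give roughly ten times more LCN15 per unit protein.

I will therefore sample all forty by head-down lavage. Each person kneels, forehead on the floor, receives 1 mL of 37°C saline in one nostril, waits one minute, and stands to drain it into a tube. That goes straight into liquid nitrogen, then to −80°C.

My predictor will be LCN15 divided by total protein, which cancels dilution. Age belongs in the model because this ratio tends to be lower in older people.

The evidence for lavage is thin, so before fitting anything I will divide each ratio by that from a ten-minute nostril sponge. I expect enrichment in the tens, and will check posture first if it falls short. The twelve earlier values stay out of the regression.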